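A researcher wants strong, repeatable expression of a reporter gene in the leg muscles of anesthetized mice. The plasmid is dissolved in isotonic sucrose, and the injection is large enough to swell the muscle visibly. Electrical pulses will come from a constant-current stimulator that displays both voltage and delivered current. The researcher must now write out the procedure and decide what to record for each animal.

**1. The usual approach is to let the DNA spread for several minutes, which weakens the field. Why?**

Sucrose is nonionic and lowers the conductance G. Since V = I/G, the same current then produces a higher voltage and a stronger field. However, living muscle recovers quickly even after a large injection, probably because ions enter and fluid disperses. Expect roughly 40% of the drop to vanish in one minute and all of it by five, when conductance may even exceed baseline. One minute can cost about half the expression, although late pulses still work much better than none.

**2. What should the procedure say?**

Above all, it should require pulsing immediately after injection. Beforehand, measure baseline conductance with the intended electrodes and pulse settings. Arm the stimulator, allowing about twice the baseline voltage. For example, 50 mA through 1.0 mS takes 50 V, so about 100 V should be available. Mount the electrodes on the injection needle if possible. Then inject, center them in the bolus and fire. Record the delay and keep it the same in every mouse. Do not use saline-injected muscle as the baseline, because saline raises conductance.

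**3. How can the researcher tell whether it worked?**

Calculate G_pulse = I/V from the readings during the pulse. For fixed electrode geometry, the field relative to uninjected muscle is about G_baseline/G_pulse, although electrode interface effects make this inexact. If conductance is not below baseline, assume no gain and check timing, placement and leakage.

The recovery times rest on limited evidence and may vary with tissue, perfusion, volume and geometry. On a new setup, measure conductance and expression at delays of zero, one and five minutes in separate muscles. If some delay cannot be avoided, choose the current from the conductance at that delay, using I = G × V for the desired voltage.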